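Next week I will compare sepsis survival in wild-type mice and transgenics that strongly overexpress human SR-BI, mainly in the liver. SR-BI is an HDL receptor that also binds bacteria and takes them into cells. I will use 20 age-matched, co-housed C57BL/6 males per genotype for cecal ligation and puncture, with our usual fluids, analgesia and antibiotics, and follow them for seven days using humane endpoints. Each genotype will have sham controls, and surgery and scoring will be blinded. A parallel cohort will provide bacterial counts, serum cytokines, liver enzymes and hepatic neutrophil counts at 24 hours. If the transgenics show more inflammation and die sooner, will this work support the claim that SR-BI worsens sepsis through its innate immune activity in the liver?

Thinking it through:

A liver that strongly overexpresses SR-BI has been stripping cholesterol from HDL throughout the animal's life, so our transgenics will probably reach surgery with very little circulating HDL. Co-housing limits differences in the gut bacteria released by puncture, and blinding guards against uneven surgery and scoring, but neither touches that difference.

HDL binds and neutralises bacterial lipopolysaccharide. With less of it, the same leak from the caecum could leave more free to stimulate macrophages throughout the body. Faster hepatic clearance might offset some of this, but we cannot assume that the two cancel.

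Then, in the first hours of sepsis, the adrenals must sharply increase corticosterone output. They store almost no finished hormone, and in mice they draw much of the cholesterol for making it from HDL. Chronically low HDL could leave enough for resting needs, yet too little for sustained demand. Since corticosterone restrains cytokines and supports blood pressure, a shortfall would give us more inflammation, more hepatic neutrophils, higher liver enzymes and earlier death. That is exactly the pattern we would be attributing to immune activity in the liver.

Would our controls separate these explanations? Shams face a smaller, briefer stress, so they could look normal despite poor adrenal reserve. Bacterial counts would not settle it either, because greater inflammation at an equal burden fits both stronger hepatic sensing and weaker hormonal restraint.

The result would therefore show that overexpression worsens sepsis, but we can be confident that it would not establish the proposed mechanism. Adrenal insufficiency is a substantial risk, though its size in this line is uncertain. We should run the study with two additions. First, we should measure HDL and corticosterone at baseline and about four to six hours after surgery. Second, if the hormone response is blunted, we should test whether physiological corticosterone replacement closes the survival gap. Any remaining gap would make hepatic immune activity more plausible, while leaving the loss of HDL's direct protection as an alternative.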